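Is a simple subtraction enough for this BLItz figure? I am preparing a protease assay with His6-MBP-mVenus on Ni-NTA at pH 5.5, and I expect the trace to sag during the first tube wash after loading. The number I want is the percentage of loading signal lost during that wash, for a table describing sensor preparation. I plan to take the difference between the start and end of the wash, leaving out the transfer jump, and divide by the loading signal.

A sensor reports loss of bound material whether it was cut off or washed off. That causes trouble when people use the first tube wash as background for proteolysis, because these substrates stop losing signal in a following drop wash and the correction comes out too large.

You, however, want the loss during that first wash itself. No enzyme is present, and you aren't projecting the slope onto a later step, so the reason for any later leveling has no bearing on your number. Do your subtraction, divide by the loading signal, multiply by 100 and report it.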